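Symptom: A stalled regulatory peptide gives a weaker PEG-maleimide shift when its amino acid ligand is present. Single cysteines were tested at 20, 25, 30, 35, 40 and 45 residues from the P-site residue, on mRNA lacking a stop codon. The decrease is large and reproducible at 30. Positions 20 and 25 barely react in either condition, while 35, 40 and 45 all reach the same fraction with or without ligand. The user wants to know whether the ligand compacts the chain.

A rushed report might say that the ligand induces a helix or strengthens arrest, and these data establish neither. The straightforward reading, that less labelling at 30 reflects greater compaction, is sound here.

Raw comparisons mislead when the samples have different labelling plateaus outside the tunnel. An extended chain with a low plateau can then seem more buried than a compact one, and each profile must be judged against its own exposed level. In this case, the three outer sites agree across both conditions. The plateau is shared, so proceed with the direct comparison.

1. Check the record for matched handling of the isolated complexes, such as two hours on ice with 1 mM of 5 kDa PEG-maleimide, followed by quenching and precipitation of peptidyl-tRNA.

2. Correct the bands for background and compute f = shifted/(shifted + unshifted) for every lane.

3. Compare f at matching positions. Rescaling would divide both profiles by the same number, and the scan already includes a floor and a plateau, so no additional positions are needed.

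4. Read the loss at 30 as protection extending farther along the chain. More residues fit inside the tunnel when ligand is present.

5. Run the routine RNase control. Protected cysteines should become reactive on release, although a shift of only about half is no cause for alarm.

6. To describe either state as compact or extended in absolute terms, compare it with known references in the same system. Cutoffs drawn from a single other peptide may not transfer.

Report that the ligand increases compaction, with the boundary resolved only to the five-residue spacing of the scan. Leave open whether the change is a tight local helix or a diffuse shortening, and use a separate translation assay to determine its effect on stalling.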